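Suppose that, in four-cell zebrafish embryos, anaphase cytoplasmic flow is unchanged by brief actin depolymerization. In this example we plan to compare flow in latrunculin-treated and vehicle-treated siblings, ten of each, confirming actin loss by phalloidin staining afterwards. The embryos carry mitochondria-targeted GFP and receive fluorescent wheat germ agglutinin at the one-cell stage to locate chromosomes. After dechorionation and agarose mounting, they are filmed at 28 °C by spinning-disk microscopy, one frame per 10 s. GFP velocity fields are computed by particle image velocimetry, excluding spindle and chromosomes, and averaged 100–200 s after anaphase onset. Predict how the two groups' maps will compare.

Particle image velocimetry follows the displacement of a patch of fluorescent texture between frames. Each vector therefore describes the shared movement of many mitochondria, and the 100–200 s window averages about ten frame pairs at the same stage of anaphase in every embryo.

Mitochondria can also be carried along microtubules by motors, so their movement need not be entirely due to flow. Could that change the comparison? Brief runs in different directions mostly weaken the image correlation and add little to the average vector. Coordinated transport along astral microtubules could contribute a net velocity, but latrunculin sequesters actin monomers and leaves microtubules and their motors in place. That contribution would appear in both groups. To separate the maps, a brief loss of actin would have to alter the transport of enough mitochondria, in a common direction, to rival the bulk movement of these very large cells, all while leaving the flow itself unchanged. There is little reason to expect that. Motor transport might affect the absolute speeds somewhat, but it should largely cancel between groups.

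The remaining conditions are matched. The embryos are siblings, filmed at the same temperature and aligned to anaphase onset, and masking the spindle and chromosomes keeps their movement out of the fields. Phalloidin staining establishes that the drug worked, so similar maps cannot be put down to a failed treatment. Individual embryos will still differ with cell shape, spindle orientation and imaging plane, and ten per group will show the extent of that scatter.

The latrunculin and vehicle maps should look essentially alike, with the same spatial pattern, the same flow directions and speeds that agree within embryo-to-embryo variation.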